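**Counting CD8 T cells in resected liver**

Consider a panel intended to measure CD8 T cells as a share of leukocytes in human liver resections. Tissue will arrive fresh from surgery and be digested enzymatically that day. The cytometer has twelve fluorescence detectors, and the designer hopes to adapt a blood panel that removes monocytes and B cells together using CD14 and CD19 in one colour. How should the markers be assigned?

Assign CD14 a detector of its own. In fresh liver digests it appears on true CD8 T cells, usually a little under one in ten but approaching half in certain donors. Dumping it lowers the count unevenly and preferentially removes strong cytokine producers.

After Fc blocking, select live, strictly single, lymphocyte-sized CD45+CD3+CD8+ events negative for CD4, CD19 and CD56. Only then display CD14, placing its boundary with a fluorescence-minus-one control. Do not dump HLA-DR, CD36, TLR2 or TLR4 instead, as these T cells are enriched for all four.

Is this sure to improve the count? You can rely on it to stop T cells being discarded for carrying CD14. The size of the gain is less predictable, because laboratories report different frequencies and some find very few such cells. Learn what it is for your material by calculating CD8 frequency in a few resections with and without the CD14-positive events. Build the panel with CD14 separate, and report a total that includes the positive singlets.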